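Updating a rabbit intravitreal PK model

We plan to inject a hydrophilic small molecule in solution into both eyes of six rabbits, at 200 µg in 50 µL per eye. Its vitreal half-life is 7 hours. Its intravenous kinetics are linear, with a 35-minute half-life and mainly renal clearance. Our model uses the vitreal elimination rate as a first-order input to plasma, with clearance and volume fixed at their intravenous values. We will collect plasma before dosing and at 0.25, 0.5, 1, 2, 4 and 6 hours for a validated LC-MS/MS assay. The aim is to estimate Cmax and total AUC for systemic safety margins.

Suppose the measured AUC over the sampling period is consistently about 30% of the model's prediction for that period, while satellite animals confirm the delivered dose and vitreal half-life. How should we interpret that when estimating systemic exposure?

Your last sample comes before even one vitreal half-life has passed. At 6 hours, about 55% of the dose is still in the vitreous, and your model, which peaks near 2.3 hours, has accumulated only about 40% of its total AUC. Measuring 30% of that means you have seen roughly 12% of the predicted total exposure. The question is whether the shortfall is lost or merely late.

The satellites rule out underdosing and slower vitreal elimination. A validated assay makes a threefold measurement error unlikely, and linear intravenous kinetics give little reason to expect clearance to triple. But the vitreal half-life only tells you how quickly drug leaves the vitreous, whereas your model assumes that it all enters plasma immediately and intact.

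A hydrophilic molecule may pass through the aqueous humor or linger in ocular tissues first, although results differ between labs on whether this substantially delays arrival in plasma. That would lower early plasma concentrations without reducing total AUC. You would need the equivalent of about a four-hour lag to explain the whole gap, which is more than I would expect from aqueous turnover alone, so tissue retention or true loss through local metabolism could also contribute.

These explanations separate with time. If drug is delayed, the ratio of measured to predicted cumulative AUC will climb toward one. If only 30% ever arrives intact, it will stay near 0.3. Extra samples within the first 6 hours would help little, and extrapolating a tail is unreliable when plasma may still be rising. The 35-minute half-life cannot supply that tail either, because the slower input from the eye will govern it.

I am confident that this result would not justify setting bioavailability to 30% or scaling down total exposure. Delay is a credible explanation, but its share is unknown, and your highest measured concentration may not be Cmax.

Extend plasma sampling to about 48 hours, adding 8, 12, 24 and 36 hours along the way, and fit the input delay and bioavailability separately. Until then, estimate total AUC as the full 400 µg per rabbit divided by intravenous clearance, labeled as an upper estimate, and treat the modeled Cmax as provisional.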